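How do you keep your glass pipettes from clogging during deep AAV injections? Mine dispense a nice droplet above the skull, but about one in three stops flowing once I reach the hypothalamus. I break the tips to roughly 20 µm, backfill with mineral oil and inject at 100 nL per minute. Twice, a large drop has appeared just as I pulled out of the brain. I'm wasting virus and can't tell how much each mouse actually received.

Most likely, tissue or blood is plugging the tip on the way down. The injector keeps building pressure, then dumps the dose when the plug clears on withdrawal. Trapped air makes this worse by storing that pressure.

- Keep the entry clean. Nick the dura, rinse away blood and keep the surface wet. Wick off your test droplet and enter promptly so it can't dry.
- Bevel tips to about 30 degrees with a 25 to 30 µm opening, since jagged ends catch tissue. Descend at about 1 mm per minute, overshoot by 50 µm and come back up.
- Purge every bubble from the oil and replace worn plunger seals.
- Spin the virus briefly and load from the top to avoid aggregates.

To verify delivery, mark the oil and virus boundary and watch it during the first 20 to 30 nL. Dyeing the oil helps, and in a 0.53 mm bore, 1 mm is about 220 nL. Inject at around 50 nL per minute and wait ten minutes before withdrawing.

If the boundary stalls, stop the pump and move up 50 µm. If it's still stuck, back off the undelivered volume before withdrawing and change pipettes. A visibly plugged tip points to tissue, while a clean one suggests air or a leak.

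Flag those two mice for histology, as they may be underdosed or labeled along the track.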